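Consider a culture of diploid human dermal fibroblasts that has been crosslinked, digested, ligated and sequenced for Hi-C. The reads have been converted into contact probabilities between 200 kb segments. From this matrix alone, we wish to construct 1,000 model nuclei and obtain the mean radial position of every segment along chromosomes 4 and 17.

Hi-C averages over cells in which each chromosome has different neighbors. A segment's interchromosomal contacts are therefore spread across thousands of possible partners, each with a small probability p.

Among S structures, one pair should touch in about S × p. A cutoff c thus removes, for each segment, about S × Σp contacts, where the sum covers all partners with p below c. Every term is tiny, but the number of terms makes the sum large. Those lost contacts would have tied chromosomes to their surroundings, so radial positions go wrong even when all retained restraints are satisfied.

It follows that c should approach the sampling limit, 1/S. For S = 1,000, a cutoff of 0.008 discards pairs expected in as many as seven structures. Use about 0.002 between chromosomes, retaining pairs expected twice. Descend to it stepwise, alternating assignment and optimization to convergence.

This argument gives the direction, while the exact value rests on limited, idealized simulation. Check that late steps shift profiles no more than reruns do, and compare with independent imaging.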